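An intact farnesylation motif (CaaX) compensates for much of at least one lamin mutant's failure to accumulate in the nucleus. This happens in a GFP-tagged fly B-type lamin with a phosphomimetic substitution beside its nuclear localization signal, transiently expressed in human cells. With CaaX intact, the mutant is mainly nuclear. With CaaX disabled, it is predominantly cytoplasmic, while wild type still reaches the nucleus. The masking is partial: with CaaX intact, the mutant reaches the nuclear rim, but less efficiently than wild type, and also shows cytoplasmic signal in a fifth or more of cells.

The usual approach is to check the intact protein for the presence of rim signal and for fluorescence recovery after photobleaching (FRAP), which can lead you to dismiss a residue that matters. With CaaX intact, this mutant reportedly has wild-type mobility in fly cells. Without CaaX, in human cells, it partly recovers while wild type does not, likely reflecting weaker assembly. Immobilization of the intact mutant by its farnesyl anchor is an unproven possibility. The mutant's two forms could instead differ in mobility because of the host cell, or because the unfarnesylated form sits in the cytoplasm with no lamina to join.

1. By default, make wild type and every mutant with and without a working CaaX motif, and express them in one cell line. This doubles the constructs and does not separate import from retention. Disabling CaaX itself weakens rim targeting, so compare each mutant with its matching wild type.
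2. Score distribution as well as rim signal. One workable recipe is to score about 200 cells per construct at 24 and 48 h. Call a cell nuclear or cytoplasmic when at least 75% of the signal lies there, and mixed otherwise. Loss of highly expressing cells can bias the later score.
3. If you use FRAP, bleach the rim, nucleoplasm and cytoplasm separately, and compare only like compartments.
4. Check the gap between mutant and wild type in each background at similar expression. If it appears only, or is much larger, without CaaX, keep both backgrounds and report CaaX-dependent masking. Otherwise, continue with the intact protein.

Disabling CaaX reveals no hidden defect in some other phosphomimetics of the same lamin, including one that is also partly cytoplasmic with CaaX intact. Unmasking is unproven in fly cells, in vertebrate or untagged lamins, and for assembly mutations far from the localization signal, so run both backgrounds there too if the lamin has a CaaX motif. Report no detected effect only when the mutant matches wild type in both.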